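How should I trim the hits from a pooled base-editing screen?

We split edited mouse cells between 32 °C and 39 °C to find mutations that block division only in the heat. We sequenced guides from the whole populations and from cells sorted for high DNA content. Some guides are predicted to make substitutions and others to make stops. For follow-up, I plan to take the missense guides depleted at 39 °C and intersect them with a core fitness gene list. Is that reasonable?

Accepted answer: Both cuts could remove real hits. Cells can tolerate complete loss of a gene at 32 °C, and even at 37 °C, yet need it at 39 °C. Stop guides against that gene would show exactly your desired pattern, and a fitness list made at 37 °C would omit it.

For every guide, calculate log2(normalized abundance at 39 °C / normalized abundance at 32 °C), and compare it with neutral controls. Include stop and splice edits. Prioritize genes supported by several guides, enriched in the hot high-DNA fraction, and connected to mitosis or cytokinesis. Carry forward missense hits in essential genes, which may be heat-labile, alongside disabling hits of any essentiality.

Recover individual clones at 32 °C, sequence the edits and check for protein. Then test clean knockouts at 32, 37 and 39 °C, with cDNA add-back. A viable knockout that fails when warm and is rescued establishes a heat-dependent requirement. There is too little evidence to predict how many you will find, and the threshold may vary with cell type.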